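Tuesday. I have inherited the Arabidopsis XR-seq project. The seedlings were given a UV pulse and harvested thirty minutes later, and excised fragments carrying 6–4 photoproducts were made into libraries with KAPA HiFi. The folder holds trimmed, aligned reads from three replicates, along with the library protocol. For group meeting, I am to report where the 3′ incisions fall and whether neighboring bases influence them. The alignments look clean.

Clean alignments won't tell me the ends are real. KAPA HiFi can amplify fragments lacking the 3′ adapter by priming on adapter-like insert bases. Trimming removes these, pulling the apparent cut toward the lesion and faking a downstream motif.

So I'll fetch the three genomic bases past each read, respecting strand, and count matches to our adapter's first three, length by length. Chance is the product of their background frequencies. If matches exceed that, especially in short reads, I'll drop matching reads of all lengths, plus matching background sites, before counting incisions.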